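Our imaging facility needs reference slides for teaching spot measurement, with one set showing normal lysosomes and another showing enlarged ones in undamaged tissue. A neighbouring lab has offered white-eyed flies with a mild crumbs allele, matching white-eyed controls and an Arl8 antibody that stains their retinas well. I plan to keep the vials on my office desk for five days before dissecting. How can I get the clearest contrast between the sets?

Keep the flies for those five days in a 25°C light box, giving 2,100–2,500 lux at the vials for 12 hours daily and darkness otherwise. Office lighting could leave your sets indistinguishable, because the enlargement needs light and even the controls' orderly Arl8 rows are dependable only after bright days. Preserve the dark nights, which limit damage and keep controls from forming clusters. These values are established for just one allele in one laboratory, so stain a small batch first, looking for rows in controls and, with phalloidin, sound rhabdomeres in mutants.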